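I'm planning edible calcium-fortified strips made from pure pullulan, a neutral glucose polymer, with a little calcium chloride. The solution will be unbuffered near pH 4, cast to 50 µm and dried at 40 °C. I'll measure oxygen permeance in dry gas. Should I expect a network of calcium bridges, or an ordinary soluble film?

Expect an ordinary soluble film. Your recipe does resemble those in which a salt shifts the pH and so alters the charge on the sites it should link. In pectin, chloride brings the pH down to the carboxyl pKa, about 3.5. Equimolar propionate or acetate can improve that film's oxygen barrier, probably through added bridges, although reports conflict and pectin users should check with a chloride control.

All of this requires acid groups on the polymer, and pullulan has none. Its hydroxyls stay uncharged at pH 3.5 and at pH 5 alike, so no carboxylate bridges can be lost or gained. Keep the chloride, and cast and measure as planned.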